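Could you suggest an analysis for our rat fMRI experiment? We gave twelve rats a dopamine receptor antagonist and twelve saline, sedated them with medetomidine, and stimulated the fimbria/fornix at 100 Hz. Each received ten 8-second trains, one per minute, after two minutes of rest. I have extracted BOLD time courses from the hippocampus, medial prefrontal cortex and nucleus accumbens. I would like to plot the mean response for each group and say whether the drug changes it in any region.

Before averaging, sort the sessions by their first hippocampal response. In about half, expect the signal to stay high long after the train ends, probably because of neuronal afterdischarges. In those sessions the second and third responses look reduced, late hippocampal responses are larger, and prefrontal activation can be weaker. Discarding train one or correcting baselines will therefore not make the sessions comparable.

If the two states differ by D, and your groups contain fractions p1 and p2 of prolonged sessions, pooling shifts the drug effect by (p1 − p2) × D. At your group size, chance typically gives about 0.2 × D in either direction, and mixing also inflates variance. Estimate D from your saline rats.

1. Normalize each hippocampal trace to the initial rest period. Avoid filters that remove sustained elevations.
2. With treatment hidden, measure recovery time after train one. Put a cutoff between the two clusters and label each session brief or prolonged. Label repeat scans afresh, since rats can switch. If there is only one pattern, do not split.
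3. Use that label for every region, because the accumbens may show no prolongation.
4. Report the counts per state and group. A drug effect on these is itself a result and can bias comparisons within a state. Twelve rats per group cannot exclude that, so also report the comparison of all animals.
5. Calculate each response as 100 × (signal / baseline − 1), using the preceding 12 seconds as baseline.
6. Average trains five to ten into one value per rat and region. Examine train one separately.
7. Compare drug with saline within state by fitting amplitude ~ treatment × state. Expect about six rats per cell. If only the prolonged class is large enough, analyze it alone and confine your conclusions to it.
8. Repeat for time to peak, which can change independently.

Finally, check that splitting shrinks the spread between rats after train one and that borderline sessions do not decide the result. The marker is indirect and the evidence comes from small groups, so confirm afterdischarges electrophysiologically if you can.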